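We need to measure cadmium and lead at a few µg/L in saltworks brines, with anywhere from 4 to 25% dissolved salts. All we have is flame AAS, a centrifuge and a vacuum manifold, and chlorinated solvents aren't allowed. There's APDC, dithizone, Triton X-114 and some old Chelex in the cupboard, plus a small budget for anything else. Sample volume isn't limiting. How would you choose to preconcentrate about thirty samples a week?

My choice would be APDC complexation followed by solid-phase extraction on your manifold. Lead at these levels needs roughly 100-fold enrichment for flame AAS, and APDC largely ignores sodium, magnesium and calcium. Spend the budget on 500 mg C18 or polymeric cartridges and trace-metal grade nitric acid.

Filter and acidify samples on collection. Take 500 mL, diluting the strongest brines twofold to reduce viscosity and chloride competition for cadmium. Adjust to pH 4 to 5 with acetate buffer and ammonia, add 5 mL of fresh, filtered 1% APDC, and wait 10 minutes. Load onto a conditioned cartridge at 5 to 10 mL/min, then rinse with 10 mL of water containing a little APDC. As a starting point, elute slowly with 2 mL of methanol followed by 3 mL of 2 M nitric acid, checking a second elution for leftovers. Read the same day against standards in the same mixture, with background correction. Never mix methanol with concentrated nitric acid or store these eluates tightly sealed.

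This turns 3 µg/L into about 0.3 mg/L, and three batches cover your week. Cadmium is much more sensitive, so it may need dilution. Before committing, spike your weakest and strongest brines and look for 90 to 110% recovery. If recovery falls with salinity, increase the APDC or dilute further.

If cartridges clog or cost too much, coprecipitate instead with APDC and about 0.5 mg of cobalt per sample. Collect the precipitate on a membrane, digest it in nitric acid and make up to 5 mL. Chelex is reasonable for weaker brines, but magnesium and calcium compete in strong ones. I'd skip Triton X-114 because its phase can sink, stay suspended or float across your salinity range.

Lead blanks may well set your detection limit, so acid-wash everything, clean the buffer by passing it through a cartridge with APDC, and include two blanks and a spike in each batch.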